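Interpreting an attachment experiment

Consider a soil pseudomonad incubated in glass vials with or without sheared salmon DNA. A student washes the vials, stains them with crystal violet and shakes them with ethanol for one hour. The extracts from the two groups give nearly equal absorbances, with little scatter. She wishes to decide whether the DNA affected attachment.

Equal extracts need not come from equally stained biofilms. A DNA-treated layer may withhold more dye from ethanol, and replication cannot expose a difference that remains on the glass.

Before deciding, she should drain every vial, however clean it appears, and refill it with 10% (v/v) acetic acid, matching the ethanol volume. After one hour, she should measure this fraction at 570 nm against acetic acid and report it beside the first. A larger acid fraction in treated vials reveals extra bound dye, although it does not by itself prove that more cells attached.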